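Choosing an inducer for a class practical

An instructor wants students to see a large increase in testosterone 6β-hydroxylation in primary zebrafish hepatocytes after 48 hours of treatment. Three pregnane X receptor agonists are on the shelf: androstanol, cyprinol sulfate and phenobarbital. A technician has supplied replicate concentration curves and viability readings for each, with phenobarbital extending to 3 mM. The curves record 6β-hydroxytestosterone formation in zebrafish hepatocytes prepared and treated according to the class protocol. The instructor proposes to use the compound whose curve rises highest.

The technician's curves were measured in hepatocytes, with the substrate and exposure time that the class will use. Their heights can therefore be taken at face value, and the instructor's proposal is sound.

Ranking by height becomes unreliable when the curves come from a receptor reporter line and the aim is to predict enzyme activity in liver cells. A reporter indicates roughly which concentrations will work, but steroids and bile salts can induce less than it suggests. Faster clearance by hepatocytes is a possible, untested explanation. In the present case, any such clearance has already had its effect on the measurements, and the ordinary selection procedure applies.

1. Express each result as picomoles of 6β-hydroxytestosterone formed per minute per milligram of protein, keeping other testosterone products separate.

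2. Remove concentrations at which viability fell, since damaged cells distort the top of a curve.

3. Fit activity = baseline + (maximum − baseline) × C^n/(EC50^n + C^n) for each compound. Here C is concentration, EC50 is the concentration giving half the maximal increase, and n is the Hill slope.

4. Inspect each fit against the points. If a curve has not begun to level off, use its highest observed activity in healthy cells, because its fitted maximum will be uncertain.

5. Select the compound with the highest reproducible activity. If two cannot be distinguished, decide on cost and ease of handling.

6. Choose a well-tolerated concentration near the top of that curve, and have students run it for 48 hours beside a matched vehicle control.

Dividing the activity at the chosen concentration by the vehicle activity gives the approximate fold induction that students should see. Absolute rates will vary among cell preparations, but the instructor needs no further assay before making the choice.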